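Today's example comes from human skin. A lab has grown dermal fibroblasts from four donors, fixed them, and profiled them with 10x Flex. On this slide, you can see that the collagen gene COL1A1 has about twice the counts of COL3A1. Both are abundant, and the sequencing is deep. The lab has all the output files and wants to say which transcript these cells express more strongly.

Most of us would compare the two totals, but that assumes both genes are detected equally well. Each total typically adds up three probe pairs, and one pair can outcount another more than a hundredfold, even in an abundant gene. If COL3A1 has one working probe and COL1A1 has three, detection alone could explain our gap.

So go back to the raw probe-by-barcode matrix. Take the real cells from all donors together, and average each probe's counts, zeros included. Divide each mean by the best mean within its gene. Does one probe supply nearly everything?

Now try removing probes that score under 0.2, with the same selection for everyone. For each cell, add up the gene's survivors, divide by how many survived, and normalize afterward. That divisor is what moves the answer.

Our threshold is a rule of thumb, so repeat with 0.1 and 0.3, and check that the leading probes light up the cells you expect. Better accuracy is unproven, and these still aren't absolute abundances. If sums and averages disagree, call the ranking unresolved.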